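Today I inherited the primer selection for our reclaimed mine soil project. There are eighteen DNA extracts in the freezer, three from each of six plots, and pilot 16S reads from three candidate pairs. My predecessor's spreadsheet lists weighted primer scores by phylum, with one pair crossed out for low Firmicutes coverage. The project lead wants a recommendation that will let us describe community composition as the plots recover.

I can't justify that crossing-out yet. The spreadsheet tells me how many database sequences pass a threshold, but I need to know how our Firmicutes amplify relative to their neighbors. If the neighbors fare worse, the rejected pair might actually give too many Firmicutes. Looking only for missing reads would hide that.

So my main job is qPCR on these eighteen tubes, covering Firmicutes, the other abundant groups, and total bacteria. Once the plasmid curves, efficiencies, and melts look sound, I'll express each group as a fraction of total copies and divide its pilot read fraction by that. I'll plot the ratios around one, with replicate spread, and inspect both sides.

I'll also add raw mismatch counts to the spreadsheet. They might follow the reads better than the weighted scores, but that is weakly established, so I'll see whether it holds here.

My recommendation will weigh qPCR agreement alongside equal-depth richness, reproducibility, and organelle reads. I won't turn the ratios into correction factors. If the choice hinges on one disputed group, I'll request shotgun sequencing, since qPCR can be biased too.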